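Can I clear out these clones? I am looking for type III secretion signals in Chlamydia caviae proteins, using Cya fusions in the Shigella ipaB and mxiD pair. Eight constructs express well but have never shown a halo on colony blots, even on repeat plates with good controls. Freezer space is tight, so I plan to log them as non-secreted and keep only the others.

Dropping clones without halos is common, but it discards real signals that plates cannot detect. Grow all eight in broth, in both strains, and immunoblot the cells beside supernatant concentrated about 25-fold. Check that ipaB secretes IpaD and that cAMP receptor protein has not leaked.

Correct each band for the culture volume it represents, then compare the released share with known secreted and non-secreted fusions. A clear share from ipaB alone establishes a signal. A faint supernatant band beside an enormous pellet band does not, because concentration makes even trivial release visible.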